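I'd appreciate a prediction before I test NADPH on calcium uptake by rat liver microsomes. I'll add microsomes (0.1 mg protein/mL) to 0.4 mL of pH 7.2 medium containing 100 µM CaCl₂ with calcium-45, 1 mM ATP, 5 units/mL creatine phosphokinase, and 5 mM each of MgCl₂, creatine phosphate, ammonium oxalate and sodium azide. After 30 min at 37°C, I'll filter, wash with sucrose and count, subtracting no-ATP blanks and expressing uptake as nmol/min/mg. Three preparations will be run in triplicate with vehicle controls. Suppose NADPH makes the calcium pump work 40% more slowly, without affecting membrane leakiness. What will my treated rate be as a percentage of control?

Expect about 60% of control.

A single 30-minute reading could understate the inhibition if the controls reached a plateau, but your conditions should prevent that. Oxalate precipitates calcium inside the vesicles, limiting back-inhibition and keeping uptake close to linear, while creatine phosphate and the kinase maintain ATP. Each tube holds 40 nmol of calcium and 0.04 mg of protein. At a rough liver microsomal rate of 5–10 nmol/min/mg, controls would take up only 6–12 nmol, leaving enough to keep the pump near saturation. Azide suppresses mitochondrial uptake, and the blanks remove passive binding. With leakiness unchanged, accumulated calcium should therefore fall in proportion to pump speed.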